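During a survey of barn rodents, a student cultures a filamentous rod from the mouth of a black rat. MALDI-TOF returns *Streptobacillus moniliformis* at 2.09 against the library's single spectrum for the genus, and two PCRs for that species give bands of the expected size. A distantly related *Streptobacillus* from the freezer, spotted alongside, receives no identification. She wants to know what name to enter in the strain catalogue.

Start from what produces the score. The peaks come largely from abundant, conserved proteins, whose masses change slowly as genomes diverge. A distant relative has shifted enough peaks to fail. A sister species with roughly 90% genome identity may retain enough to pass 2.0. The freezer strain's failure therefore cannot show that close relatives are excluded.

Next, the software can only return a name it holds. Without its own entry, a passing sister species becomes *S. moniliformis*.

Finally, the ancestry that preserves peaks also preserves primer sites. Both candidate species can thus produce all three positive results, so their agreement establishes only the genus.

The first rule follows: inspect the library and, when close relatives are absent, enter "*Streptobacillus* sp." regardless of host, with the presumptive species in the notes.

Going further requires characters that differ between sisters, which rules out biochemistry and G+C content. Compare nearly complete 16S with type strains, keeping the first 300 bases, where differences concentrate. True members match at about 99.8–100%, while sisters can clear 98%.

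Because that margin is narrow, add faster-changing genes. Align and concatenate *groEL*, *recA* and *gyrB*, and infer a bootstrapped maximum-likelihood tree including type strains and several confirmed isolates. Sisters branch beside a species, so require placement within it.

Resolve ambiguity with the whole genome. Average nucleotide identity to a type strain, calculated both ways, must reach the 95–96% boundary, or "sp." stays.

Then remove the original cause by adding sequence-confirmed spectra. Once scores and a spectral dendrogram separate the nearest relative, routine calls may need no sequencing.

This argument shows that the error is possible without saying how common it is. Observations are few and laboratories' findings are mixed, so test your own library with a known close relative.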